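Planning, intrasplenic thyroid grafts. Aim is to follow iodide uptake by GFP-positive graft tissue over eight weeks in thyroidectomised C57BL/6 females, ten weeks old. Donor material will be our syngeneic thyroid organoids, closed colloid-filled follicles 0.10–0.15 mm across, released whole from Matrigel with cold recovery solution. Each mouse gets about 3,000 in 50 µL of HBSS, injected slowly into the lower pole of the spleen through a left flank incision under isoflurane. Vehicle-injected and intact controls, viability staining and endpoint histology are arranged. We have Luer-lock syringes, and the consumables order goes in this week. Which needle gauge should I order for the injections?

The follicles have to arrive closed, so bore comes first. A regular 30G is about 0.16 mm inside, barely one follicle, and a 27G at 0.21 mm invites jamming. A 25G gives about 0.26 mm, enough for slow passage. Going to 23G would add clearance but leave a hole that bleeds and leaks in so thin an organ. Crowding shouldn't force that, because 3,000 follicles at roughly a nanolitre each occupy only 3 µL, or 6% of the dose.

Before reaching the bore, though, they pass through the fitting. An ordinary Luer tip and needle hub retain something like 50 to 100 µL, as much as my whole injection. Priming would correct the liquid volume, but follicles this large sink millimetres within seconds to tens of seconds in HBSS. During a slow injection they can settle into the hub recess while mostly clear buffer goes past. I could see 50 µL delivered and still have grafted a small, variable fraction. Viability staining wouldn't reveal that, and at histology it would look like poor engraftment. Changing gauge does nothing to cure it.

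Once inside, could they leave? Splenic blood drains to the liver, where single cells readily end up. Whole follicles are far larger than the gaps into the splenic sinuses, so most should lodge in the pulp, although a few could enter torn veins. Reflux along the track is similarly limited by slow delivery and the usual pressure on withdrawal. Neither changes my order.

I'll order 25G, as needles permanently fixed to low-dead-space syringes of 0.5 mL or less, and leave our Luer-locks out of it. Each dose will be resuspended and drawn up immediately before injection. Ahead of the first surgery, I'll expel one dose into a dish at surgical speed and count intact follicles. I'm fairly sure of the gauge; hub loss is a risk of uncertain size, but cheap to remove this week.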